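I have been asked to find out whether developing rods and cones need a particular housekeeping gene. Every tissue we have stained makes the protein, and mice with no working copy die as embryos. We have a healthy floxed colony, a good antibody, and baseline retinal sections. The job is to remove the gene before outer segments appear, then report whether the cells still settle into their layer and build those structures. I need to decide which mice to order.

A conditional phenotype arises from every cell that has ever made enough Cre, including cells I never meant to target. With a gene this essential, any of them could suffer.

Ordering whichever line is labeled Crx-Cre is therefore risky. The 12-kb promoter version also recombines in the retinal pigment epithelium (RPE) and brain. It can yield retinal whorls and sickly pups, and I might wrongly conclude that photoreceptors need my gene for layering.

I will request the 219-kb bacterial artificial chromosome line, BAC-Crx-Cre, and have the supplier confirm the construct. A tdTomato reporter cross should label photoreceptors and leave the RPE dark. I will check bipolar cells too. Then I will mate Cre-positive flox/+ mice to flox/flox mice, verify protein loss on sections, and compare knockouts with Cre-negative littermates by histology and electron microscopy on postnatal day 9. Outer segments may fail even with normal layers and growth.

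The evidence for this choice comes from one gene pair, so I will still watch weights and teeth for signs of deletion elsewhere.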